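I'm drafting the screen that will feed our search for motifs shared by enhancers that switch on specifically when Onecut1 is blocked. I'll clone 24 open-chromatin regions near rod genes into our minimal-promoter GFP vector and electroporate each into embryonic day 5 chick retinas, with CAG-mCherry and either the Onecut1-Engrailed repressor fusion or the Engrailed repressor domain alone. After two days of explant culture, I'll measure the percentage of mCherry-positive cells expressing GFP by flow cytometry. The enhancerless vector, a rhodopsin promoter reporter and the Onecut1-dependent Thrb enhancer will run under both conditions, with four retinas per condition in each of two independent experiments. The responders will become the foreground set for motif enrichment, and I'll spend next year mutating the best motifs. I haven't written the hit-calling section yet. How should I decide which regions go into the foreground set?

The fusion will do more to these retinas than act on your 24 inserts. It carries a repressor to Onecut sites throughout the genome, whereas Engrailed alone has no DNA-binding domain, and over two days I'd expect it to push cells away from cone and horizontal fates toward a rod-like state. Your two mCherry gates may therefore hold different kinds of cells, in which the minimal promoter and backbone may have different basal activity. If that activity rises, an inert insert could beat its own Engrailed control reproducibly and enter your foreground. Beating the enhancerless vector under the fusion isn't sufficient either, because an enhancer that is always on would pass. The harder case is an enhancer that rises merely because the fusion makes these cells more differentiated or more permissive to transcription. What would distinguish it from a specific responder? It would beat its Engrailed control, and it could beat the empty vector's change too, since a construct with almost no activity may show nothing in either condition. All 24 candidates lie near rod genes, so they can't supply a neutral baseline for one another.

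That baseline has to come from a working enhancer outside the rod and cone programs. Add at least one, for example a bipolar cell enhancer in your GFP vector, and run it under both effectors after checking that it is measurably active in these explants. Its fold change estimates the general rise, whether that comes from the shared promoter or the state of the cells.

I'd define the foreground as regions that increase significantly and by a clearly larger factor than this reference in both experiments, with false discovery correction across candidates. Regions that only keep pace with it should stay out of the foreground.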